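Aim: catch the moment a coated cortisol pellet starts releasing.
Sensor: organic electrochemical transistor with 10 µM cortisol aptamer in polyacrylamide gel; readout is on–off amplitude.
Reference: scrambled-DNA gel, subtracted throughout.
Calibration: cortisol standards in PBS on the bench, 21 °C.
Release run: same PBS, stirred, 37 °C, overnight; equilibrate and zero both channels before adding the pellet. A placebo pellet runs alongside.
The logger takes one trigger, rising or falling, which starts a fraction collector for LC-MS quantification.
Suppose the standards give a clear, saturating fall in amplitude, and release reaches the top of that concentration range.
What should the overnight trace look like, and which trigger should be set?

The falling calibration comes from cortisol changing the aptamer's conformation, which alters the charge and ion transport that the transistor senses. Its direction and size therefore depend on the structures that the DNA adopts before and after binding.

PBS sets the ionic strength and influences folding, but it is the same in both experiments. Stirring speeds delivery to the gel without giving any reason for a change of sign. The concentrated aptamer can soak up the first cortisol to arrive and delay the response, although release reaching the top of the calibrated range makes lasting depletion unlikely in a small gel. Dissolving coating could foul the surface, which the placebo would reveal, while evaporation and ordinary transistor drift should largely cancel against the scrambled gel.

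Warming to 37 °C mimics the body, but it also acts on the DNA. Short aptamer stems that are paired at 21 °C can be partly melted sixteen degrees higher. Affinity may then weaken enough to flatten the response. Alternatively, cortisol may now fold an open strand where it previously rearranged a folded one, and the amplitude could even move the other way. Scrambled DNA lacks this binding equilibrium, so subtraction cannot correct it. Zeroing removes only the baseline offset, and the placebo contains no cortisol with which to test the response.

The overnight trace should thus stay flat while the coating holds, but the bench standards do not establish what follows. A fall to a plateau is plausible, with a real risk of a much weaker fall or a rise. Either could leave the collector idle, and LC-MS cannot recover fractions that were never taken.

The trigger should be chosen after running the cortisol standards on both channels in stirred PBS at 37 °C. If the subtracted amplitude falls, set a falling trigger, and if it rises, set a rising one, with the threshold just beyond the warm baseline noise. If it barely moves, collect timed fractions from the start instead.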